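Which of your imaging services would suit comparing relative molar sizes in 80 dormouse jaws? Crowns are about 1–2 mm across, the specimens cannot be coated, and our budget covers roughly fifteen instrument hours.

I would choose calibrated light microscopy with focus stacking, on a digital microscope or stereomicroscope. It needs no coating, easily resolves crowns of 1 to 2 mm, and gives the lengths, widths and outline areas you need. I don't have the facility's service list or rates, so ask for it by that description.

Fifteen hours gives you about 11 minutes per jaw. Allow one hour for setup, about eleven for imaging at eight minutes each, and three for retakes and for remounting ten jaws to estimate error. Time the first five before committing the rest. Measure afterwards in the free program Fiji, and ask whether training and stack processing count as instrument time.

Request one view of the chewing surfaces per row, with a field about 8 to 10 mm wide, a pixel size of 5 µm or finer, fixed magnification and TIFF output, plus a calibration image each session. Diffuse light or crossed polarisers will control enamel glare. Level each row carefully, because tilt changes apparent area, and photograph a tooth separately if it leans relative to its neighbours.

Low vacuum SEM also works without coating and is better if you need fine ridge or wear detail, although loading and pumping could make 80 jaws a squeeze. Micro-CT is the choice for crown volumes, roots or teeth hidden in articulated skulls. At roughly 10 to 20 µm voxels, your hours may cover only a subset unless several jaws can share a scan. Optical profilometry suits surface relief, but adds little to a size comparison.

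You will save the most time by arriving with the jaws labelled and already levelled on small holders, using a support the curator approves. Remember too that dormice normally have a premolar ahead of the three molars, so include it or its socket in every frame to avoid mistaking it for M1.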